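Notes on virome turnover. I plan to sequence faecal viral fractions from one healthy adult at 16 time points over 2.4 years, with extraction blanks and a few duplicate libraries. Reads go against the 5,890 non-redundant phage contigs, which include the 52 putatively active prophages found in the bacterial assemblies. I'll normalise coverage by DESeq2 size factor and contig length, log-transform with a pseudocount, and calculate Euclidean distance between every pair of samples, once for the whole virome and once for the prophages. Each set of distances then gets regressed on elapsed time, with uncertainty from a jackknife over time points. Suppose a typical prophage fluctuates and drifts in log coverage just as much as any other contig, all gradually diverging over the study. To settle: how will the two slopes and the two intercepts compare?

The size of each set matters here, because Euclidean distance sums squared differences over contigs and then takes the square root. If every contig changes by a similar amount, distance grows with the square root of the number included. Your sets differ about 113-fold in number, which gives about 10.6-fold in distance. For example, a typical difference of one log unit produces a distance of about 77 for the whole virome and 7.2 for the prophages.

That factor applies at every time separation, so it multiplies both the short-term fluctuation that sets the intercept and the drift that sets the slope. Size factors and length normalisation adjust individual coverages and leave it untouched. The jackknife will not expose it either, since every resample retains the same two set sizes.

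A set of 52 is also noisier. With independent, similarly variable contigs, an individual distance would wobble by roughly 10%, and more if some move together. That could shift the observed ratio, but is far too small to hide a tenfold effect.

Expect both slopes to be positive, with the prophage slope and intercept each about one-eleventh of the whole-virome values. Prophages will look much more stable despite behaving identically. Divide each distance by the square root of its contig count before regression, and the two lines should roughly coincide. To test for a real difference, compare the prophage slope and intercept with those from many random sets of 52 contigs, ideally matched for abundance.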